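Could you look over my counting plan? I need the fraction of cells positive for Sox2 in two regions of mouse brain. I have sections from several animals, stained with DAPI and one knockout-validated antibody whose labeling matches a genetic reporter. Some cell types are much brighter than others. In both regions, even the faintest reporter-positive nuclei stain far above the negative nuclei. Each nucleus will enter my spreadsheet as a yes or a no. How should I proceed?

The usual approach is to stain with one validated antibody and apply a threshold, and its flaw appears when further cutoffs divide the positive cells into expression levels. A specific antibody can detect its protein more efficiently in one cell type than another, so even the order of brightness can mislead. Claims about those levels need an independent antibody.

Your spreadsheet records only yes or no, and your faintest positive nuclei are well clear of the negatives. Reordering the positive cells would leave every entry unchanged. Go ahead with the antibody you have.

Sample fields systematically in both regions and outline nuclei using DAPI, so that bright Sox2 staining does not influence which cells you include. Subtract background, place the threshold in the gap between negative and positive nuclei, and apply the same rule throughout. For each region in each mouse, divide the positive count by the total count. Compare the paired fractions with mice as replicates, and report the result as the percentage of Sox2-positive cells.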